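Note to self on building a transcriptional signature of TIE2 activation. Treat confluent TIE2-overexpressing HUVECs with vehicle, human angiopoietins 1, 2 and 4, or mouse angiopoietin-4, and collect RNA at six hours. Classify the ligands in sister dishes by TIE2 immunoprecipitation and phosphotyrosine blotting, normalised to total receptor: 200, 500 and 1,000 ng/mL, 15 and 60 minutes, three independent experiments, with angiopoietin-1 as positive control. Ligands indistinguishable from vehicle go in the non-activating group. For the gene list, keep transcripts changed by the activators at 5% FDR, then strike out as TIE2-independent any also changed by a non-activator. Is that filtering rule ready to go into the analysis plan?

Three doses, two times and three experiments should identify strong activators, and normalising to total receptor handles uneven immunoprecipitation. Confluence affects where TIE2 signals from, but sister dishes share that condition. Angiopoietin-1 will show that the assay works.

What could still spoil the list if every blot looks right? The rule needs a ligand that is indistinguishable from vehicle to have no effect through TIE2. Yet all four ligands bind TIE2, and the likeliest candidate for the negative group, angiopoietin-2, can be a weak agonist or an antagonist depending on context.

Could weak agonism escape the blot? Overexpression tends to raise basal phosphorylation, making a small increment hard to resolve in three experiments. Higher doses cannot lift a partial agonist above its own ceiling. Meanwhile, downstream amplification and six hours of accumulation could turn that increment into clear RNA changes. The rule would then delete the most sensitive TIE2 targets, and the remaining list would still look plausible.

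Would a true antagonist be safer? If it reduced basal signalling, it would also change TIE2-dependent transcripts, which would again be struck out. Restricting exclusion to changes in the same direction would fix that case but leave the weak agonist problem. And if all four ligands activate, the filter removes nothing, so any effects through integrins remain labelled as TIE2 responses.

Dependence therefore needs testing by changing the receptor. Parental HUVECs would be a poor negative because they express TIE2 themselves, and a kinase inhibitor would bring its own off-target effects.

The rule should be replaced before it enters the plan. Run vehicle and the ligands with control siRNA and with siRNA targeting both endogenous and introduced TIE2. Keep activator-responsive transcripts whose response shrinks on knockdown, testing the ligand-by-knockdown interaction at 5% FDR. Before sequencing, confirm that knockdown largely abolishes angiopoietin-1-induced AKT phosphorylation. If it does, proceed; if not, improve the depletion first, since residual receptor could make real targets look independent.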